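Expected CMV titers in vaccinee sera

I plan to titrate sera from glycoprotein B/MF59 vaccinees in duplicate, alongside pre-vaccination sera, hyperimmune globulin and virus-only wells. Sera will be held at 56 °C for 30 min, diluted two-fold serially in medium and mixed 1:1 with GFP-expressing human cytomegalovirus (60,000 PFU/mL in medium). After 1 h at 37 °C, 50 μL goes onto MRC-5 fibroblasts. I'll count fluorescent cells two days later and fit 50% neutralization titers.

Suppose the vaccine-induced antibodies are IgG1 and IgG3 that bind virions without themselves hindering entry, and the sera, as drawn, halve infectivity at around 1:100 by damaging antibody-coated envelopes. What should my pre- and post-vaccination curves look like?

I start with what actually destroys infectivity here. The antibodies bind without blocking entry, and IgG cannot damage an envelope by itself. IgG1 and IgG3 do recruit C1q efficiently, so the activity at 1:100 in freshly drawn serum points to the classical complement pathway.

That makes the heating step decisive. Thirty minutes at 56 °C leaves IgG binding largely intact but inactivates heat-labile complement components, including C1 and C2. Could enough survive to matter? To see even a 1:10 titer, I would need very roughly a tenth of the original activity, and this treatment normally leaves essentially none.

Next I look for anything that puts complement back. The diluent and virus are in medium, where any fetal bovine serum is usually heat-inactivated and is a poor complement source anyway. MRC-5 cells will not supply a working lytic system in time, and they are not Fc-bearing effector cells that would clear coated virions. So the roughly 1,500 PFU in each well will arrive coated with antibody but still infectious.

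I therefore expect both pre- and post-vaccination curves to be flat and overlapping, near 100% of the virus-only count, with no 50% titer to fit, assuming the participants were CMV-seronegative beforehand. I would report titers as below the lowest dilution tested. Hyperimmune globulin should still give a sigmoidal curve because it contains antibodies that block entry directly, so the assay will look valid while missing the vaccine response.

To recover that response, I would keep the heating step and add a fixed, pretested amount of active complement during the virus incubation, using rabbit, guinea pig or CMV-seronegative human serum. I would run heated complement in parallel and normalize to matching virus-plus-complement wells. Post-vaccination sera should then neutralize while pre-vaccination sera stay flat, although the titer will depend on the complement supplied and need not be exactly 1:100.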